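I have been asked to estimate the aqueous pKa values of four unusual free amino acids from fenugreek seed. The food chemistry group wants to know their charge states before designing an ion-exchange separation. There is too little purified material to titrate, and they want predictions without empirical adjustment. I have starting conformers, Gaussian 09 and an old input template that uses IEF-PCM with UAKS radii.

My main decision is the solvent model. Anions and zwitterions spill electron density outside their cavities, and the template could put my values about two units high, with no fit to absorb that. D-PCM with explicit escaped-charge compensation should trim the typical error by half a unit to a unit, apparently by removing upward bias. Uncompensated D-PCM would gain me nothing.

First, I will optimize the lowest conformer of each protonation state with IEF-PCM/6-31+G* and take thermal corrections at that level.

Next come single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. The extra PCM section gets `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and, above all, `ICOMP=4`. I must see the compensation in the output, along with cavitation, dispersion and repulsion terms, before adding my thermal corrections.

Water and hydronium get identical treatment, since borrowing experimental solvation energies could spoil the error cancellation.

Then, for HA + H2O → A⁻ + H3O⁺, I will calculate pKa = ΔG/1.364 − 1.74, with ΔG in kcal/mol at 298 K and every species at 1 M.

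I should resist tinkering. UAKS radii are empirical and probably suit modest bases, so a bigger basis tends to make things worse. Changing the cavity can move the answers by many units.

As a check, water autoionization should give about 15–16 from pKw = ΔG/1.364 − 3.48, against the true 14. I will also run familiar amino acids and inspect signed errors by group to distinguish offset from scatter. I expect errors a little over one unit for backbone carboxyls, under two for amino groups and near three for side chains, with arginine and tyrosine side chains especially high.

These settings were chosen and judged on the same compound family, so I will compare variants on known analogues if any seed compound is very different. If we later fit an offset, IEF-PCM may serve equally well.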